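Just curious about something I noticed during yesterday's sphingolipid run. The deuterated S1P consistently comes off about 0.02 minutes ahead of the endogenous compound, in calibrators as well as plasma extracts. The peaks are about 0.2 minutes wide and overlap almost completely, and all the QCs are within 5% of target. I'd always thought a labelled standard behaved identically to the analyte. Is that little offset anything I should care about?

No, that offset is normal and your method is working well. Deuterated compounds often elute slightly early on reversed-phase columns because deuterium makes them interact a little less strongly with the stationary phase.

It only matters when the peaks separate enough to experience different ion suppression. Your shift is a tenth of the peak width, so both see essentially the same matrix, and your QCs support that. Just make sure the integration windows cover both peaks fully.

I'd only look again if the gap widened after a column or gradient change and plasma QCs began to drift. A carbon-13 labelled standard would then coelute more closely, but there's no reason to buy one now.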